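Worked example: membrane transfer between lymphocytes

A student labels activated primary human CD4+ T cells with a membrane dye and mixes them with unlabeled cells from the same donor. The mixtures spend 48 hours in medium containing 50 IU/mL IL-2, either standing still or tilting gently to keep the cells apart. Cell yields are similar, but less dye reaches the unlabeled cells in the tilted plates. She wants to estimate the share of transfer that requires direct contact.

Begin by measuring whether the two cultures are still equally activated. Continuous gentle motion can reduce surface CD25 and ICAM-1, and neither earlier stimulation nor IL-2 supplementation guarantees protection. Similar yields do not settle the matter. If less activated cells exchange less membrane, assigning the whole shortfall to separation inflates the estimate.

The student should divide one activated pool per donor between identical plates, keeping volume and density equal. She stains both markers when dividing the pool and again at 48 hours, recording the intensity of the entire live, single-cell population along with the positive fraction. For each marker and donor, she finds

d = log2(tilted intensity / still intensity).

The predicted sign is negative. Support for that prediction is narrow and experience differs among laboratories, so her own measurements must decide. She should also establish that tilting reduces aggregates while preserving viability.

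If the markers have fallen, the missing dye transfer represents agitation, contact and activation acting together. A claim about contact then calls for another way of limiting it, such as LFA-1 blockade in still wells.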